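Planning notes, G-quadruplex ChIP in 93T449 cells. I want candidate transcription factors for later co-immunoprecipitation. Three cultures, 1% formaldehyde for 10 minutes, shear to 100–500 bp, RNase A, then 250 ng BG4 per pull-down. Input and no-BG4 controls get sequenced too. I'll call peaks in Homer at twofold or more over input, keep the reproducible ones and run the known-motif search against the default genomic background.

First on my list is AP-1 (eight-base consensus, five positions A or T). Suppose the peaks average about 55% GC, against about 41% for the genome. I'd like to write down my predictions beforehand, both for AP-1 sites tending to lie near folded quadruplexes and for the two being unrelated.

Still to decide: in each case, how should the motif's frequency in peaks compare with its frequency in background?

Let's imagine we pick the wrong factor despite clean input and no-BG4 controls. Neither checks the motif background, so could GC content have fooled us? With five A/T and three G/C positions, the chance frequency at 55% versus 41% GC is roughly (45/59)^5 × (55/41)^3, or 0.6. Composition would therefore deplete this motif. Moreover, Homer's default background is GC-matched, which should largely remove that deficit.

The other unseen step is equating peaks with folding alone. BG4 peaks favour open regulatory chromatin, where AP-1 sites are also common, and GC matching does not match accessibility. That could plausibly give enrichment without any direct link, so it limits what we infer from a positive result.

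If AP-1 sites tend to lie near folded quadruplexes, we predict a higher motif frequency in peaks than in background. If their locations are unrelated, we predict about equal frequencies, or nearer 0.6 times background if GC matching were disabled. Enrichment would justify shortlisting AP-1, and comparison with accessible, GC-matched regions lacking BG4 peaks would show whether the association goes beyond shared open chromatin.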